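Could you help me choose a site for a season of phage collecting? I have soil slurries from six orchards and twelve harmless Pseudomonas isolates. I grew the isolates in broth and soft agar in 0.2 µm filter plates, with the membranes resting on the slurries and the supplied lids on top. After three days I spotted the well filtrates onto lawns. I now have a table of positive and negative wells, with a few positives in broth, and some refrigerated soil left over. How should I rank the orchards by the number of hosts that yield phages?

Repeat the enrichment with sealed wells before ranking anything. Wells under an ordinary lid can lose liquid even while touching the slurry. This lowers broth titres and can eliminate recovery from agar, so your negatives may say little about the orchards.

1. Take off the underdrains. Give each isolate broth and 0.5% agar wells containing 1 mM CaCl2, starting near 10^5 CFU/mL, or higher for slow growers.
2. Press adhesive PCR film onto every rim, without stressing the membranes or cutting vents. This is the essential change. Phages enter without evaporation pulling them in, and aerobes can support enrichment under film.
3. Try one plate on a reservoir containing a known phage at 10^6 PFU/mL. Divide well titre by reservoir titre. About one without bacteria shows passage, and well above one with its host shows amplification.
4. Rest the survey plates on fresh slurries in lidded trays, and wrap the joints with Parafilm. A reasonable starting condition is 68 hours at 20 °C and 100 rpm.
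5. Compare starting and final well volumes. Where wells have shrunk, correct the seal and repeat.
6. Mix 100 µL of phage buffer into each agar well. Move all enrichments into a fresh filter plate with its underdrain attached, spin into a collection plate at 2,000 × g for 10 minutes, and test for plaques.

For each orchard, divide the number of hosts yielding plaques in either medium by the number validly tested, using the same hosts throughout. Rank those fractions, treat close scores cautiously, and leave out the original table.

The evidence for film over lids comes from a single phage-host pair, so the benefit for your isolates is uncertain. If one grows poorly when sealed, check those conditions on a spiked reservoir before trusting its negatives.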